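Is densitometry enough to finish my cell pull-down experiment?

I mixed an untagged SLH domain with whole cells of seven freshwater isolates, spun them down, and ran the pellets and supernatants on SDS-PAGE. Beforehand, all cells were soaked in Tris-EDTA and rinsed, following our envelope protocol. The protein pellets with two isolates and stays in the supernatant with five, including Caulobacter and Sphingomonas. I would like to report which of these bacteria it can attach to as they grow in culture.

Best answer: A pull-down detects only ligands that are still attached to the cells when you spin them. EDTA can release lipopolysaccharide and S-layer material, so you may have poured a binding partner away with the rinse. Densitometry cannot settle those five isolates.

Take a new culture of each of the seven and divide it before the soak. Give half plain Tris and half Tris-EDTA, then assay equal cell amounts with equal protein. Keep both Gram-negatives in, because lacking the classic SLH wall polymer does not rule out surface binding. Include a cell-free tube to reveal precipitation, cell-only lanes to identify background bands, and a binding-site mutant confirmed inactive on the native host. Check by microscopy that the cells are whole.

For each half, calculate the bound fraction as pellet signal divided by pellet plus supernatant signal, loading equivalent proportions. Specific binding to the unsoaked half earns a place in your report whatever the soaked half does. Call binding undetectable only when both sit at background.

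Support for this effect is slim and comes from imaging, so let these paired lanes decide.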